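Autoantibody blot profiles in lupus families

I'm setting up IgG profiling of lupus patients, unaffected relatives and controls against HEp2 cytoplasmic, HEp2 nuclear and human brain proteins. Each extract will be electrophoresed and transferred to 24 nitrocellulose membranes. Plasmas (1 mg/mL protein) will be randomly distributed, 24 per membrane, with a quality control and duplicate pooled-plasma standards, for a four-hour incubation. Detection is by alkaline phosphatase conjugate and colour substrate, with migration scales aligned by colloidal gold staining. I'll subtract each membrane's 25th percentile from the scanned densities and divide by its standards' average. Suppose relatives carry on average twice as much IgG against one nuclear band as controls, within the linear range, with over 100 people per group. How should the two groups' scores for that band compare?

If I got the wrong ratio despite good standards and quality controls, I would first suspect the background subtraction, because duplicates can agree while sharing an offset. The 25th percentile is taken across a whole membrane, where much of each lane lies between bands, so it should approximate background. Strongly reactive lupus plasmas could raise it slightly, but they mostly affect the upper end of the distribution, and random allocation spreads them among relatives and controls alike. To shrink a twofold difference to 1.5-fold, leftover background or co-migrating reactivity would have to equal the controls' specific signal. That could happen for a barely visible band, but seems unlikely for a resolved one in the linear range.

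Next I wonder whether the normalization could divide away the difference. It could if each lane were scaled to its own total, or if groups occupied separate membranes. Here the divisor comes from the same pooled plasma on every membrane and applies equally to all its lanes, so it corrects transfer and colour development while preserving group ratios.

I therefore expect relatives to score about twice as high as controls for that band on average, perhaps slightly less because of residual background. With over 100 people per group, the difference should be detectable even though individual scores overlap.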